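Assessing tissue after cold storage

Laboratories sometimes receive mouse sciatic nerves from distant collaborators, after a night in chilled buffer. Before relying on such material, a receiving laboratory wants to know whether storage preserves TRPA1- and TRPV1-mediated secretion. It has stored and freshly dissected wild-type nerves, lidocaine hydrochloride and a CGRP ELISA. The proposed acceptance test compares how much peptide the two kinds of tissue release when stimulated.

The test is informative only if a nerve with inactive channels would fail it. Use 10 mM lidocaine, at which losing either channel leaves less than a tenth of the response.

It may seem sensible to give stored tissue a stronger push. At 30 mM, however, healthy nerves release less CGRP, and nerves without the channels begin releasing it by another mechanism, partly using internal calcium stores. The two become alike, so defective tissue could pass. This concentration can also kill cultured sensory neurons. Undiluted 1% and 2% clinical solutions, about 37 and 74 mM, are likewise unsuitable.

1. Prepare synthetic interstitial fluid (SIF) with 1.5 mM calcium and gas it with carbogen.
2. Dissolve lidocaine hydrochloride in SIF, using 2.89 mg/mL of monohydrate or 2.71 mg/mL of anhydrous salt. Check that the pH is 7.4.
3. Equilibrate fresh and stored nerves in SIF for 30 minutes at 32°C.
4. At the same temperature, move each through two SIF baths, the lidocaine bath and a final SIF bath, allowing five minutes in each. Challenge a nerve only once, as it may desensitise.
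5. Measure CGRP by ELISA, and calculate evoked release as bath three minus bath two.
6. Compare stored with fresh nerves using a Mann–Whitney test. If material is short, devote all of it to this comparison.
7. With any surplus, confirm that double-knockout nerves do not respond, or repeat in calcium-free SIF. Continued release without calcium points away from calcium influx.

Strong release comparable to fresh tissue supports preserved function. A weak response cannot say which channel suffered, and could also reflect general storage damage or peptide loss.

Support for this concentration comes from five-minute exposures at just two doses, so the point where specificity fails is unknown. Recalibrate against knockout tissue if you change the dose, anaesthetic or tissue.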